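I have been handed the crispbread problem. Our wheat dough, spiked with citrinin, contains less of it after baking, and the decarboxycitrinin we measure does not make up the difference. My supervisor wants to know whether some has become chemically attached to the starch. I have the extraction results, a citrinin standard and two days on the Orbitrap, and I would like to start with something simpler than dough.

Methyl α-D-glucopyranoside would spare me a digestion, but it can consume citrinin while leaving almost no identifiable conjugate. Neither the loss nor an empty chromatogram would answer the question. I need to heat real starch and then cut it into measurable pieces.

I will mix 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile) in triplicate, alongside starch-only and citrinin-only controls. After evaporating overnight, the vials get 60 minutes uncapped at 140 °C. I then add 2 mL water and 100 µL heat-stable α-amylase and hold at 95 °C for 30 minutes, shaking occasionally. Once cool, 200 µL supernatant goes into 800 µL acetonitrile. I spin at 15,000 g for 10 minutes, dilute with water to 40% acetonitrile and run reversed-phase LC with positive electrospray.

The search masses matter just as much. The intact ester barely shows, so I must calculate citrinin + sugar − H₂O − CO₂. That gives [M+H]⁺ at 369.1544 for one glucose, 531.2072 for two and, less certainly, 693.2600 for three. Further dehydration of the first gives 351.1438, which should be weaker than 369 in a digest. I expect several isomers.

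I will keep peaks that match within 5 ppm, elute before citrinin, exceed twice the digested starch blank and are missing from citrinin heated alone. A fragment at 207.102 supports a citrinin origin. My positive control is 20 µg citrinin heated dry with 200 µg glucose at 160 °C for 10 minutes, and ¹³C₆-glucose should move its products up by 6.020 Da.

Those checks matter because the evidence for these structures is thin, with no NMR confirmation. Amounts calibrated against citrinin will probably be low, owing to incomplete digestion and weaker ionization, so I will not promise to close the crispbread balance.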